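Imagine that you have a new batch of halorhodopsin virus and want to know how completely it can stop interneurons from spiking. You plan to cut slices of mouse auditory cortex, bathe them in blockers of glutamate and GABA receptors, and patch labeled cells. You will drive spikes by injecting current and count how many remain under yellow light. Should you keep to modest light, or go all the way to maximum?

Look at what is in the bath. With synaptic transmission blocked, you are measuring the opsin's effect on a single cell. In the auditory cortex of an awake mouse, strong halorhodopsin silencing of interneurons can wipe out sound responses and leave enduring bursts. The evidence is one lab's unquantified observation, and labs get differing results, so there you would start dim and check against activity recorded before illumination. Your slice measurement, however, depends on neither sound responses nor normal network activity. Go to maximum, and compare spike counts for identical current steps with and without light.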